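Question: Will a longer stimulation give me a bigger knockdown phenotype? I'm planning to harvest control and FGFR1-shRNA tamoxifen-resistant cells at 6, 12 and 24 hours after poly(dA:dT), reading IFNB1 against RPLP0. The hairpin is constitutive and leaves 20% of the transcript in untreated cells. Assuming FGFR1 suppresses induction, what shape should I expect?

Best answer: You're treating a starting value as a constant. If a treatment wears away the difference you set up, waiting longer can bring the groups closer. Your IFNB1 curves might then separate early and meet later, suggesting falsely that FGFR1 matters only at the start.

Even with a stable hairpin, poly(dA:dT) can restore FGFR1 mRNA partly or completely by 24 hours, while controls stay level. Why this happens is unknown, as is its timing, so I can't promise a shape or that six hours is safe.

At each harvest, collect mock and stimulated wells of both lines and measure FGFR1 too, ideally including protein. Look for a window where depletion persists and IFNB1 is measurable but unsaturated. Wherever that 20% has crept toward 100%, treat overlapping IFNB1 values as inconclusive, and test that time point with a knockout or acute inhibitor.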